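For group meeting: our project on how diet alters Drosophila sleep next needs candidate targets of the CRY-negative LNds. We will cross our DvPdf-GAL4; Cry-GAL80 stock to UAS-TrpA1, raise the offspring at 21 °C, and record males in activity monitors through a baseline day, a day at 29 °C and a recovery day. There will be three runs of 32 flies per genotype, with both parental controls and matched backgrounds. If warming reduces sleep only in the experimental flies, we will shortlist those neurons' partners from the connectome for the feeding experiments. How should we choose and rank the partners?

Our shortlist will only be useful if the cells we look up in the connectome are the cells that caused the sleep loss. Warming alters sleep by itself, but both parental controls experience the same shift, and matched backgrounds make a genetic artefact unlikely. Rearing at 21 °C should keep TrpA1 largely quiet during development, and three runs of 32 flies should detect a worthwhile effect.

None of that tells us where TrpA1 is expressed. DvPdf-GAL4 includes the PDF neurons and CRY-positive evening cells, and we are relying on Cry-GAL80 to silence them all. Incomplete suppression could leave wake-promoting large LNvs active. More fundamentally, the subtraction spares any CRY-negative cell in the driver pattern, including non-clock neurons in the brain or ventral nerve cord. Activating those could reduce sleep in the experimental flies alone, exactly as we hope to see. We don't know that such cells are present in our stock, but the behaviour cannot exclude them, and we could spend months feeding flies to test the wrong neurons' partners.

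The ranking itself is less troublesome. Raw synapse counts favour large neurons, so the fraction of a target's input is a useful counterweight, and consistency between hemispheres filters out chance contacts. Peptide signalling may reach cells without direct synapses, which makes the list incomplete but still usable.

Before choosing partners, we will cross this same stock to a strong membrane GFP reporter and image male brains and nerve cords, co-stained for PER and PDF, alongside the sleep runs. If expression is confined to the expected LNds, we will take downstream partners with at least five synapses in both hemispheres and rank them by input fraction, breaking ties by links to sleep or feeding circuits. If other neurons appear, the shortlist waits until a more restricted LNd driver reproduces the sleep loss.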